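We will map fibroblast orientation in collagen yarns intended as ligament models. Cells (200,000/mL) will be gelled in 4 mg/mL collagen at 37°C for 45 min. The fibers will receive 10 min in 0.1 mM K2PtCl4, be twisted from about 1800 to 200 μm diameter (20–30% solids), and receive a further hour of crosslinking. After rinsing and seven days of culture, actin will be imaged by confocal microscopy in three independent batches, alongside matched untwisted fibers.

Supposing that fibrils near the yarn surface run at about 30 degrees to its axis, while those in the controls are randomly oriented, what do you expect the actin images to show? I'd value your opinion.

The cells begin in a gel that is almost entirely water, at roughly 500 per millimetre of fiber. Twisting reduces the cross-section about 80-fold, which raises the possibility of crushing them. However, the lost volume is mainly water escaping through the network, while the cells remain trapped. At roughly 16 million per mL afterwards, they occupy only a few percent of the yarn, which is still 70–80% water. Some will be flattened or torn, but losses would have to be nearly complete to prevent orientation mapping, and that is unlikely.

Next comes the platinum. Much of it can bind the abundant protein, and the unbound remainder is rinsed away. Exposure to 0.1 mM for 70 minutes may stress cells or slow division, but wholesale killing is unlikely, and spreading does not require division. During culture, no cell is more than about 100 μm from medium, so survivors should be adequately supplied and can extend along neighboring fibrils.

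Finally, dense collagen scatters light, so imaging will favor the outer layers. Deeper fibrils should run closer to the axis, and the far side has the opposite apparent tilt, so a full-depth projection could blur the angle. Shallow stacks from the near side avoid this.

The images should therefore show elongated fibroblasts with actin following the surface helix, at roughly 30 degrees to the yarn axis and with the handedness of the twist. Controls should show spread cells with broadly distributed orientations, with some axial bias possible if the fibers contract while anchored.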